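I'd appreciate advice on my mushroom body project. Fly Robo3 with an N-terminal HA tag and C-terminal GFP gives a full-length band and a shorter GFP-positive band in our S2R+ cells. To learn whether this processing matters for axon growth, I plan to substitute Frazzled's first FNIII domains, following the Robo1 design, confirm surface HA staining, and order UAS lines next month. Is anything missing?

The construct needs redesigning. Robo3 carrying those domains is still processed normally in culture, yet no longer detectably associates with RPTP69d, which promotes its surface presentation. Weak activity in neurons would tell you little about shedding. Support is limited to a single chimera in cells, so run yours alongside the new candidates.

1. Start by locating the cut. Blot cells and medium for both tags, and size the deglycosylated products against Robo3 truncations.
2. Introduce several small changes at that position, sparing the FNIII domains where you can and treating membrane-proximal edits cautiously.
3. At comparable expression, divide the short GFP band by the sum of both GFP bands. This fraction and the HA signal in the medium must both fall below wild type.
4. Verify co-immunoprecipitation with RPTP69d and Slit.
5. Divide detergent-free HA staining by GFP fluorescence. Adding RPTP69d should lift this ratio as it does for wild type, which your planned staining would not reveal.

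Order lines only for variants meeting every requirement, and confirm their cleavage resistance in brain extracts.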